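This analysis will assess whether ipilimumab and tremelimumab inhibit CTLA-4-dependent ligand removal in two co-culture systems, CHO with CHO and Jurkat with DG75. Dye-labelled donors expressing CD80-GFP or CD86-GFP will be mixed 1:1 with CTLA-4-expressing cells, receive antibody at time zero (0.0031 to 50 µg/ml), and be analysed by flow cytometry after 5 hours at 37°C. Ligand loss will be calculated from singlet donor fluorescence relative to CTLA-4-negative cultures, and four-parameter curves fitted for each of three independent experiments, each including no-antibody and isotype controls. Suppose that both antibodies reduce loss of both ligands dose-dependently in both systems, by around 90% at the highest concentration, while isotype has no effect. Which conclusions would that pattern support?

Adding antibody at time zero gives it a head start, since it can bind surface CTLA-4 before the cells settle into contact. That could make it look more potent than it would be against established contacts. However, CTLA-4 cycles rapidly between the surface and internal vesicles, and contacts form and break over five hours, so sustained inhibition requires continued blockade of newly arriving receptor. At 50 µg/ml, roughly 330 nM, antibody should be in ample excess. Timing may shift the midpoint, but it doesn't undermine the inhibition.

The antibodies also carry Fc regions, which could engage any Fc receptors on DG75 and bridge them to Jurkat cells, changing which donors remain in the singlet gate. To explain your result, this would have to mimic almost complete rescue with both an IgG1 and an IgG2, and do so again in CHO cells, which lack those receptors. That is very unlikely.

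Finally, donor fluorescence can change without ligand removal, through dye spillover, GFP turnover or CD28 engagement by Jurkat cells. The dye and tag are shared with the CTLA-4-negative reference, as is CD28 in a matched Jurkat line, so these effects should largely cancel. None would readily produce a dose response specific to anti-CTLA-4 in both systems.

The pattern would therefore support the conclusion that both antibodies specifically and dose-dependently inhibit CTLA-4-dependent removal of CD80 and CD86, by around 90% at the top dose, in both lymphoid and non-lymphoid cells. This fits blockade of ligand binding and hence of transendocytosis, although donor loss does not itself show where the ligand goes. Where the plateaus are defined, your fits will give IC50 values for these conditions. Similar maximal inhibition would not establish equal potency, and the experiment does not address reversal at pre-existing contacts or effects on Treg function in vivo.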